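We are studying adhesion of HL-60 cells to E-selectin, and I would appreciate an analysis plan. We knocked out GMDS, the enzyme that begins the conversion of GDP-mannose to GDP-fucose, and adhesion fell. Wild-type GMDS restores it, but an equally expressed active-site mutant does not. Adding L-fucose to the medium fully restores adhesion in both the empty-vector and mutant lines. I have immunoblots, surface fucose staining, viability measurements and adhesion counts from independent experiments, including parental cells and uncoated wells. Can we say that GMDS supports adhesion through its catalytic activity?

Yes, and the constructs you have are sufficient. A failing active-site mutant is ambiguous when the phenotype could depend on something else the substitution damaged, such as binding to a partner. That is when you would need to inactivate the enzyme through other domains and mechanisms.

Your fucose condition removes that concern. Cells convert supplied fucose to GDP-fucose through a salvage pathway that bypasses GMDS. Your empty-vector cells have no GMDS protein, yet they adhere normally once that metabolite is available. What they were missing was the output of the pathway, so you can proceed with the standard analysis.

1. Subtract the counts in uncoated wells from those in E-selectin wells, and express adhesion as a fraction of the cells added.

2. Average the technical replicates within each experiment. Use the independent experiments as your units of replication.

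3. Plot parental, empty-vector, wild-type and mutant cells, each with and without fucose, showing every experiment as a point.

4. Fit a model with cell line, fucose and their interaction, treating experiment as a block. Report the difference between wild type and mutant without fucose, and the effect of fucose on empty-vector cells, with confidence intervals.

5. Place the surface staining beside the adhesion plot so that readers can see whether fucosylation follows the same pattern. Include the immunoblot and viability measurements as routine controls.

6. State that GMDS supports E-selectin adhesion through its catalytic role in supplying GDP-fucose. Cite both the mutant's failure and the rescue by fucose, and limit the claim to these cells in medium without added fucose.

There is no need to build more mutants or truncations before you write this up.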